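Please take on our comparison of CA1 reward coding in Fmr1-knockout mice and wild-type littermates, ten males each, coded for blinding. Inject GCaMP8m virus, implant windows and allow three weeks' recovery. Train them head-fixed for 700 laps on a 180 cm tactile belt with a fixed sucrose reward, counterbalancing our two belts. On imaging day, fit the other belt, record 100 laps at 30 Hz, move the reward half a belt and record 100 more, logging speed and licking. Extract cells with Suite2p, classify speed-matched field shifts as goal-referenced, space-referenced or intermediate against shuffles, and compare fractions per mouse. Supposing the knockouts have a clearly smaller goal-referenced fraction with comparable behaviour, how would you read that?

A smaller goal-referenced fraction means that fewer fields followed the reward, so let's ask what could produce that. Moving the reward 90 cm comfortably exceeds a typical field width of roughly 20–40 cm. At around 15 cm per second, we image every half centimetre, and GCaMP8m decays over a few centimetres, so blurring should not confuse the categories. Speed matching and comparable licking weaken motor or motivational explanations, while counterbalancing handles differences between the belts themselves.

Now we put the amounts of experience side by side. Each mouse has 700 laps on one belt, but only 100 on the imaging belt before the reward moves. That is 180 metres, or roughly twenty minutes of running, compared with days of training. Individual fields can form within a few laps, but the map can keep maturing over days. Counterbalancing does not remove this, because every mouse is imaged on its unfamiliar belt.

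Does any of that experience differ between the groups we are comparing? It does not. Knockouts and littermates have the same 700 training laps, the same switch and the same first reward move. A second belt can push CA1 towards goal referencing, which would mislead us if we pooled first and second belts, tested the genotypes at different stages, or called a difference between belts a novelty effect. This design does none of those things, so belt order cannot stand in for genotype.

The strength of that push varies between laboratories, and we should check our own wild-type fractions before describing the coding as mostly goal-referenced. The planned analysis already supplies them.

I would run the experiment as written. With ten blinded mice per group and comparable running and licking, I would read a clearly smaller fraction as reduced CA1 goal referencing in the knockouts in this task.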